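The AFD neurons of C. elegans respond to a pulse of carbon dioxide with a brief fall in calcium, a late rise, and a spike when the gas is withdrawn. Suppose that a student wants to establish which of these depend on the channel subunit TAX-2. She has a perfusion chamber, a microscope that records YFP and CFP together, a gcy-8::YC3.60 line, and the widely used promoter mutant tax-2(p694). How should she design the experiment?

She should judge requirement from a true null, tax-2(ot25), imaged alongside p694. Both alleles appear to lose the dip and leave some response, but the late rise grows in p694 and disappears from null recordings. The promoter mutant alone would therefore suggest that the rise does not need TAX-2. It probably retains some function in AFD, although the null's weak signal, strain background or gene loss in other neurons could also explain the difference.

First, cross the same sensor into both mutants. Expression from gcy-8 depends on tax-2, so keep dim progeny and genotype them. Selecting bright animals may discard the nulls.

Next, give each mutant wild-type controls at matching settings. Longer exposures make the null recordable, but have not been shown to restore sensitivity to a small rise. Record 10–20 animals per genotype over several days, using three-minute pulses of 3% CO2 in 21% O2.

Then calculate (Rf − R0)/R0 from the YFP/CFP ratio for each phase, because an overall average can cancel the dip against the rise.

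| Phase | R0 | Rf |
|---|---|---|
| Dip | 30–10 s before onset | 10–30 s after onset |
| Rise | Last 30 s before onset | Last 30 s of the pulse |
| Spike | 16–8 s before removal | 8–16 s after removal |

The spike is normally three to four times the rise, so a recording good enough for one may miss the other. Before calling any phase absent, image both mutants and wild type in the same sessions, including wild type dimmed to the null's signal at the same exposure. If dimming erases the phase, first try a brighter sensor on a promoter independent of tax-2. If the phase survives dimming, treat its loss in the null as biological and test its source by cell-specific rescue.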